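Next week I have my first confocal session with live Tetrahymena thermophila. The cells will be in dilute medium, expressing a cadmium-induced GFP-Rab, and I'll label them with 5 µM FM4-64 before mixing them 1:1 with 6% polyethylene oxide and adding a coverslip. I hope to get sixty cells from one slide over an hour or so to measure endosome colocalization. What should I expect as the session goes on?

Most people would simply capture each cell that stops swimming. However, some may develop apparent multivesicular phagosomes, whose bright FM4-64 could be mistaken for endosomal signal. Expect more affected cells later, particularly in your polymer, although the evidence is only qualitative.

Start imaging immediately, watch the dye channel and note minutes since mounting. If these bodies appear, compare a fresh mount of the same labeled culture. Should they build up only on the older slide, picking cells with few or none is an option of unproven accuracy. First try spreading your sixty cells across several briefly used slides.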